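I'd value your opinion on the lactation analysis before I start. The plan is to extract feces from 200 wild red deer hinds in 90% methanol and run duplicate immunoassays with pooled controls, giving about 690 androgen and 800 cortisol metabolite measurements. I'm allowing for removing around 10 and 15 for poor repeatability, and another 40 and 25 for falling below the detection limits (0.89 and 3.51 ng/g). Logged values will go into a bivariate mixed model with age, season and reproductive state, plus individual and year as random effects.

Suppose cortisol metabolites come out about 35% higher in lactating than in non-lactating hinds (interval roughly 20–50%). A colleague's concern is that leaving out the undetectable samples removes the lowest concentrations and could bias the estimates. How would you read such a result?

Dropping undetectable samples does trim the bottom of the distribution, so what matters is how much is lost and which way that moves the contrast. For cortisol metabolites, the loss is 25 of about 800 measurements, or 3%. If non-lactating hinds have lower concentrations, they will lose more samples, and their mean will be raised more. The omission would therefore tend to shrink a lactation difference.

As a rough guide, removing the lowest 3% of normally distributed log values reduces a modest group difference by 10–15%. An observed increase of 35% might then correspond to a little over 40% without truncation, well inside the stated interval. Age and season effects would be flattened similarly. Androgens lose about 6% of measurements and would be somewhat more affected, but little of that should carry through the bivariate model to the cortisol contrast. Treating the undetectable values as left-censored could refine the estimates, though it is unlikely to alter the conclusion.

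Another consideration is that fecal concentration depends on diet and fecal output as well as hormone secretion. Season and year in the model absorb much of the shared variation in forage. Lactating hinds also generally eat more and pass more feces, which would tend to dilute the metabolites. Producing the whole increase through output alone would require them to pass about a quarter less, which is implausible.

The result would be good evidence that lactating hinds have higher fecal cortisol metabolite concentrations, by about 35% (roughly 20–50%) after adjustment, consistent with the energetic demands of lactation. The colleague's bias is real but small, and probably makes the estimate slightly conservative. The analysis can go ahead as planned, with the exclusions reported by reproductive state.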